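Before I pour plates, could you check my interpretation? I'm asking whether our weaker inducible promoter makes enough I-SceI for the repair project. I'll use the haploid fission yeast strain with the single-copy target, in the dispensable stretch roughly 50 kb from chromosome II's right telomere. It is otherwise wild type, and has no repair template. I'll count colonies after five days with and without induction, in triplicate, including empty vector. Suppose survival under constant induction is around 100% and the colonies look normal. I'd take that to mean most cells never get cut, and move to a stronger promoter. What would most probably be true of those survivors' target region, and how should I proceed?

Your interpretation needs a cut cell to have a poor chance of forming a colony. That is reasonable for a break with essential genes on both sides, but here everything distal to the site is dispensable, so a cell only has to secure a working chromosome end.

Could accurate repair explain full survival? Religation restores the site, which would be cut again under constant induction, and the sister chromatid is useless as a template when both copies are cut. End joining that mutates the site could stop the cycle, but it is usually too infrequent in growing fission yeast to rescue nearly everyone.

Loss of the end seems more promising. At a few kilobases per hour, resection would take many hours to cross tens of kilobases of dispensable DNA. Also, about 50 kb from the telomere puts you in or near the subtelomeric sequences shared among the ends of chromosomes I and II. Although you supply no template, those other ends can act as donors, allowing the broken chromosome to copy a replacement end. New telomere addition is another route, though probably a less efficient one. Even a twelve-hour arrest costs only four or five doublings, which could be hard to see after five days, and one repaired descendant is enough to make a colony.

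So I would expect those survivors most probably to have been cut and to have lost the target, with the original distal region replaced by recombination with another subtelomere. I am only moderately sure of that mechanism, but confident that full survival would not demonstrate poor cutting.

Keep the weaker promoter for now. Test a dozen induced colonies and uninduced controls by PCR across the site, with an unrelated locus as an amplification control, and sequence any products. Move to a stronger promoter only if most still carry the intact target.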